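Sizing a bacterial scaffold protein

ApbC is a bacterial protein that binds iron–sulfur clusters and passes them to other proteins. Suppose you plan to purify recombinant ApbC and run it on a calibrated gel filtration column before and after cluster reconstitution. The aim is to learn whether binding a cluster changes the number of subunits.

Colorless protein can be a misleading baseline when cysteines form a site between subunits. Recombinant human NUBP1, a relative, purifies as an essentially cluster-free dimer, yet chelation yields a monomer that dimerizes on binding cluster. Whether ApbC does likewise needs testing.

Incubate it overnight at room temperature in 100 mM pyridine-2,6-dicarboxylic acid and 25 mM MOPS, pH 7.0. Size it beside untreated protein, a salt-matched mock and a folded mutant lacking the shared cysteines. Remove the chelator and reconstitute. Call apo ApbC monomeric if chelation and mutation both give monomer, and credit the cluster if dimer returns only with sulfide and intact cysteines.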